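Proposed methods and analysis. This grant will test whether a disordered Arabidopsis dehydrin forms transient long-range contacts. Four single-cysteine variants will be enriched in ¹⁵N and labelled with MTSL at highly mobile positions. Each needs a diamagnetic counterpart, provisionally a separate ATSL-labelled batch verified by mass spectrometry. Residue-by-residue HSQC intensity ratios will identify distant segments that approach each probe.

We will instead obtain each reference by reducing the MTSL sample after paramagnetic acquisition, using fivefold ascorbic acid for two hours at 25 °C. On the mobile arm of the carrier protein mACP9, this yields single, holo-like peaks. ATSL there doubles several amides, including the strongest PRE sites, possibly through two long-lived docked conformations, and mass spectrometry gives no hint of it. For a dehydrin, the change is a precaution. After confirming pH and complete recovery, we will analyse only variants whose references show single, full-strength peaks near their probe-free positions under matched conditions.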